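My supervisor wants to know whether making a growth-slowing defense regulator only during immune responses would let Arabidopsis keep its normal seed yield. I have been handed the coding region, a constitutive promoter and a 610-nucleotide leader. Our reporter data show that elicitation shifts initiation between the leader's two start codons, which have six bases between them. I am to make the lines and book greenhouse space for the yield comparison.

The yield comparison only answers the question if the regulator is off at rest. I could put it at the second start and just shift the first out of frame, but ribosomes scanning past that decoy would make regulator all season. I might then blame induced expression for a cost caused by leak.

The main decision is to combine a strong decoy context with a longer gap. Either alone can leak, and induction can survive both.

1. I will keep the whole leader, because short end fragments may not switch. If there is evidence that it depends on upstream open reading frames or a downstream hairpin, I will preserve those, knowing the recipe may not transfer.
2. I will put an adenine-rich consensus context, with a purine at −3, immediately before the first start.
3. I will add five histidine codons between the starts and begin the regulator at the second, omitting the native downstream coding region.
4. I will insert one more base. The gap is then 6 + 15 + 1 = 22, which is not divisible by three.
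5. I will check for extra starts, and for decoy-frame stops before the payload that could allow reinitiation.
6. Using a reporter, I will compare this design with frameshift-only, context-only and spacer-only versions under mock and elicitor treatment. In-frame counterparts will be my positive controls. Protein should rise while mRNA does not.
7. I will measure background by immunoblot or luciferase as well as microscopy. Agroinfiltration may itself trigger immunity, and another host may behave differently, so stable Arabidopsis lines will decide the matter.
8. If leak persists or induction is weak, I will vary the spacer in steps of three and adjust the context. The evidence is largely qualitative and from one leader, so 15 nucleotides may not be best.

Once several independent lines are quiet and inducible, I will compare their growth, leaf health and seed yield with wild type, with and without elicitor.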